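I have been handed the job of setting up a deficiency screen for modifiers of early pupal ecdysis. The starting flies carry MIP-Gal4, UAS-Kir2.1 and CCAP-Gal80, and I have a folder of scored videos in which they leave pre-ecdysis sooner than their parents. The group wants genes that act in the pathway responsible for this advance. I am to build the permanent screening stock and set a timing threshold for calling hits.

Every hit will be defined against this stock, so I need to know what it silences before I build it. Gal80 protects a cell only if there is enough of it for the Gal4 present. With MIP-Gal4, CCAP-Gal80 falls short in abdominal neuromeres 1–4, where the neurons that launch ecdysis sit. The early switching in my videos is compatible with that leak.

This could mislead the whole screen. Silencing those neurons postpones ecdysis, so a deficiency that merely made them more sensitive to stray Kir2.1 might pass as a suppressor of the advance. The baseline itself might also be shifted late, though I have no measurement of that.

My order of work will be as follows.

1. I will map the markers by segment. The critical cells express CCAP, MIP, allatostatin CC and both bursicon subunits, which gives me other promoters to use.
2. I will build candidates with Pburs-Gal80 and Burs-Gal80, since both shut down MIP-Gal4 in those cells. This is the main change. I favor Pburs for its narrower pattern.
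3. I will put each of the three Gal80 lines with MIP-Gal4 and UAS-mCD8-GFP, then stain for CCAP and GFP at pupal ecdysis. I want peptide without GFP in the spared cells and GFP in the targets. The ranking rests on qualitative larval staining, so my insertions need their own check.
4. I will inspect neuromeres 8–9, whose CCAP/MIP cells reportedly lack bursicon and should stay silenced. If we need them spared, I can add CCAP-Gal80 to the bursicon line, but I must validate that untested pairing.
5. I will measure pre-ecdysis onset to ecdysis onset for each candidate, the no-Gal80 cross and the parents, using the images to weigh leakage against coverage.

Only then will I fix the stock and derive the hit threshold from its own timing distribution.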